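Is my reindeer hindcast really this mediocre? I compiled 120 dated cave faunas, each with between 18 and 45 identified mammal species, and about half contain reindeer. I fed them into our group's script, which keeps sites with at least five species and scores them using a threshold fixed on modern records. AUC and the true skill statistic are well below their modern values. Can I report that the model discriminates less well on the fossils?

Yes, you can. A minimum species count complicates that reading when it removes poor sites lying mainly in areas the model calls unsuitable. Easy true negatives then vanish, and specificity, the true skill statistic and AUC can sink even though the predictions are unchanged.

Your poorest cave has 18 species, however, so a minimum of five removed nothing. You scored the entire compilation, and none of the decline comes from that setting. Trying every minimum up to ten would just reproduce the same table.

Go ahead and report modern and fossil scores side by side, with the numbers of presences and absences. Weaker performance on fossils is unsurprising, although the gap alone cannot tell you whether the model, the climate reconstruction or the bone record is responsible. Even a rich cave can lack an animal that lived nearby, so include sensitivity, F2 and Sørensen, and show what predicting reindeer at every cave would score. Your methods need only say that all sites met the inclusion rule.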